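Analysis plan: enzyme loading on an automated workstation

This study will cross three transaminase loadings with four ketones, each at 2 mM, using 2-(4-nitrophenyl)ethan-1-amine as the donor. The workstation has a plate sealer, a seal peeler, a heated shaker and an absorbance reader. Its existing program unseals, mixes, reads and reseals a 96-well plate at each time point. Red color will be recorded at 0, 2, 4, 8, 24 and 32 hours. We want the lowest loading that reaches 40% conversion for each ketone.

Data collection. We will disable the unsealing, mixing and resealing steps. The red material is a precipitate, and its opaque suspension gives errors of unknown size and direction. Shaking the plate inverted collects it on the adhesive as a transparent, measurable layer. An operator will turn the plate if the gripper cannot.

1. Dispense 200 µL reactions in quadruplicate, with ketone, 10 mM donor and 20 µM pyridoxal phosphate in 50 mM HEPES, pH 7.5. Center the enzyme loadings on 0.15 mg/mL, and include acceptor-free blanks.
2. Close the clear plate tightly with optically clear adhesive PCR film and acquire the baseline.
3. Incubate with the film underneath and wetted by the liquid, at 37 °C and 600 rpm.
4. Present the plate upright and still sealed to the reader. Record the mean of nine positions per well at 440 nm.
5. Return it to the shaker inverted.

Exclusions. Leaking wells will be excluded. Any reading after a film replacement is invalid, because the earlier signal has been removed.

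Calibration. Pyruvate standards of 0.1–1.0 mM will receive identical handling until fully reacted, about 24 hours, with depletion checked by HPLC where available. A linear fit to their blank-corrected absorbances will give:

Product (mM) = (blank-corrected absorbance − intercept) / slope

Conversion (%) = 100 × product / 2 mM

The target of 0.8 mM lies within the 1.0 mM quantitative limit. Higher values will be reported as above range, or repeated with less liquid per film area and a new calibration.

Decision. We will select the lowest loading whose mean reaches the target, inspecting full curves because early speed does not guarantee final yield.

Verification. Experience with this approach covers only one film type and 36 hours. We will therefore test our film for linearity and leakage beforehand, and check standard stability before extending any run. Because the signal reflects donor consumption, the selected conditions will be confirmed by measuring the amine directly.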